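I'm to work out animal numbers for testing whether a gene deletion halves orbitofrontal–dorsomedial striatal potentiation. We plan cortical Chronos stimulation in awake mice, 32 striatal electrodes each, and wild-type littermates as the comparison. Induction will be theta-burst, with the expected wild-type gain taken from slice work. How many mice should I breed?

Genetic background is the standard objection, but littermates deal with that.

My calculation rests on an effect size imported from a different preparation. Effects sometimes disappear across such a gap, and no amount of replication can detect the halving of nothing. If the slice gain is absent in awake wild types, I'll breed a cohort, find matching genotypes, and wrongly call the gene irrelevant.

That's a real possibility here. In this pathway, awake responses can stay near control levels after theta-burst or 5 Hz, while five minutes of 60 Hz strongly depresses them. Support is narrow, and other labs succeed with slice protocols elsewhere, so I must check ours.

Numbers will therefore wait for a wild-type pilot comparing theta-burst, 60 Hz and test pulses alone, with 30 minutes recorded before and after. The 60 Hz group should show that responses can move. I'll subtract control drift and average the 32 electrodes into one value per mouse. If theta-burst potentiates, I'll size the cohort on half that gain and the between-mouse variance. Otherwise I'll screen further before breeding.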